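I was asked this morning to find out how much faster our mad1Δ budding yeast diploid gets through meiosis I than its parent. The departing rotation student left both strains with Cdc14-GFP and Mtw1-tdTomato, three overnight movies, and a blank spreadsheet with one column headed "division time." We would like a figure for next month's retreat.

First I need an endpoint that means the same thing in both strains. Cdc14 release won't do. Without Mad1 or Mad2, it often happens before the kinetochore cluster divides, so I would be recording anaphase in cells that haven't entered metaphase.

That means building Rec8-GFP Mtw1-tdTomato diploids. I'll call anaphase when most Rec8 suddenly goes and stays gone, checking in pilot movies that the clusters move poleward then. Waiting for the last trace would take me into meiosis II.

One column won't do either. I expect the mutant to arrive at metaphase late and leave it quickly, so its total could look unremarkable. I'll record reclustering to splitting, splitting to Rec8 loss, and their sum.

The inherited movies are still useful for plotting release time minus splitting time, cell by cell. Negative values stay in, since those are the affected cells, although nobody has settled why they occur. I'll also request mad3Δ, which keeps the normal order, before blaming anything on checkpoint loss.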